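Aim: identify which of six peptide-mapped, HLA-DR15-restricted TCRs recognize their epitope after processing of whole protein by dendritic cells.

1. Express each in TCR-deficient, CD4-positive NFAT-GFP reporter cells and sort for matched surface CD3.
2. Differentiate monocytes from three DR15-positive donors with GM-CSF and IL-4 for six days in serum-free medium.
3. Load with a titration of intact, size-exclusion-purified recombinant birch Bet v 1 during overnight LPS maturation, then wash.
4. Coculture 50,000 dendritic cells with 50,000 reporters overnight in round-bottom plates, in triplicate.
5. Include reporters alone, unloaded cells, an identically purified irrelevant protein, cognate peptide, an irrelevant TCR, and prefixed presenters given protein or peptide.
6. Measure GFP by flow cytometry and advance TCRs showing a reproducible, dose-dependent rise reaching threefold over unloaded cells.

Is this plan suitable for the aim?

Let's ask what could turn a reporter green without a dendritic cell having processed anything. The strongest candidate is peptide contaminating the protein, or released from it outside the cell, which could load directly onto surface DR15. Size exclusion removes most small fragments, and serum-free culture limits external proteolysis. The prefixed presenters then test what remains: if they present peptide but fail with protein, while live cells succeed, we have good evidence that cellular processing is needed.

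Next we might suspect bacterial contaminants or recognition of a donor's other HLA molecules. The identically purified irrelevant protein addresses shared contaminants, and deliberate LPS maturation makes trace endotoxin much less influential. Alloreactivity would appear with unloaded cells, while reporters alone and the irrelevant TCR reveal spontaneous or nonspecific activation.

Could we miss a real responder? Mature dendritic cells reduce antigen uptake, but here protein arrives during maturation, so cells can capture it early and then stabilize the resulting complexes at their surface. Bet v 1 is small and soluble, and the titration gives inefficiently generated epitopes a reasonable chance. The reporters have CD4, matched surface CD3 and no competing TCR, and cognate peptide confirms that each receptor works with these presenters. An epitope might be destroyed in endosomes or edited out by HLA-DM, but that is precisely the distinction we want to detect.

We could also wonder whether the reporters present antigen to one another. Washing removes free protein before they arrive, making that an unlikely source of signal. The threefold threshold might exclude a very weak responder, but it is a reasonable rule for advancement when paired with dose dependence and three donors.

I am fairly confident that the plan suits the aim, and we should go ahead as written. The risk of mistaking free peptide or nonspecific activation for processing is low with these controls, so TCRs that pass can reasonably be read as recognizing their epitope after dendritic cells process the whole protein.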